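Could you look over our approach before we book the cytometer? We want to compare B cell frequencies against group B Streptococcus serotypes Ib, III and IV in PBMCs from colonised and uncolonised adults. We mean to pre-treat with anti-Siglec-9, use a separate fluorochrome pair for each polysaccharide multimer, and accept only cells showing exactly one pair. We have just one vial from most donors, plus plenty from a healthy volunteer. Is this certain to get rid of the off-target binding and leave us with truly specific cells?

It is the right approach, but it carries no such guarantee. Siglecs, chiefly Siglec-9, explain part of the multi-serotype staining seen with these probes, and the antibody reduces that staining without reliably abolishing it. Your main protection is the gate, because simply taking double-positives would admit those cells whether you had blocked or not.

Use the volunteer's cells to learn what the antibody contributes.

1. Fc-block and surface-stain one sample, then divide it into three equal portions.
2. Leave the first in FACS buffer alone. Give the second 10 µg/mL isotype control, and the third 10 µg/mL anti-Siglec-9 (R&D Systems MAB1139-100) in the same buffer.
3. Add multimers at 2.5 µg/mL to all three and keep them on ice for 30 minutes. Wash, and acquire with identical settings.
4. For each serotype, record the B cells that are positive in its two channels and negative in the remaining four. Separately record those binding two or more serotypes.

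Look at the multi-serotype figure first. A reduction in the third portion alone is evidence for Siglec-9 in your hands. A matching reduction in the second points towards a general effect of adding antibody. If nothing moves, the block may be ineffective, or the binding may come from other Siglecs or another source. Check your antibody in that event, and keep the gate regardless.

Next, look at your three serotype counts. If they fall only with anti-Siglec-9, blocking affects your endpoint, and blocked and unblocked samples must not be pooled. If they stay level while the mixed cells fall, the gate was already doing most of the work. That would not, however, certify every counted cell as specific.

Don't keep raising the antibody dose in pursuit of an empty plot. Leftover mixed cells might use other receptors or recognise something the preparations have in common. Block every donor vial identically, compare your groups on exact-pair counts, and show the leftovers beside them.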